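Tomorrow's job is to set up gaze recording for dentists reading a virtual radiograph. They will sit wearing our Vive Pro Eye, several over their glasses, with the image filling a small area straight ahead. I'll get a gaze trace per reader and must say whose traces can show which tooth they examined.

I mustn't dismiss a dentist over one failed calibration. Users' informal experience is that glasses tend to tuck the rubber flaps over the tracker's illuminators, even with the radiograph fully visible. With those flaps down and the headset warmed to limit fog, calibration generally goes through. I'll inspect both, refit and retry first.

Passing isn't enough either, since glasses wearers still give less accurate, less precise traces. I'll measure error on head-fixed targets across the image at every sitting, accept traces that resolve neighboring teeth, and refit and remeasure the rest.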